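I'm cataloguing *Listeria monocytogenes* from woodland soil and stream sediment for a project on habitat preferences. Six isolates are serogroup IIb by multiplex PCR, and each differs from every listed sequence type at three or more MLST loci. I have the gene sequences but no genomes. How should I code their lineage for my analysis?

The customary choice is lineage I, but that overlooks lineage III strains that carry ORF2819 and therefore also type as IIb. As in fruit packinghouses, where lineage III can be frequent, unfamiliar sequence types call for a phylogeny. Make a concatenated alignment of the seven loci, adding representatives of lineages I to IV, and run neighbor joining. Code each isolate by the reference group it clearly joins, regardless of its bands. Novelty alone does not establish lineage III, so leave ambiguous isolates unassigned until you have their genomes.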